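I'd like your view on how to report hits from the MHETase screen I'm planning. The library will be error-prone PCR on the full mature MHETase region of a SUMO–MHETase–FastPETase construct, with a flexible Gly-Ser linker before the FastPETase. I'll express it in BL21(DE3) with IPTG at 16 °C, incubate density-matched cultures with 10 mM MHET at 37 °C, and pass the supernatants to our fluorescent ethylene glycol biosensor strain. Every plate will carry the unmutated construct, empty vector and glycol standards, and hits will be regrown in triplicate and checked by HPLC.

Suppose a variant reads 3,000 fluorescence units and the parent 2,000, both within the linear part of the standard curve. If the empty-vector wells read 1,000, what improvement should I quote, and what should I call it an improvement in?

We first need to separate the enzyme's signal from background. The empty-vector reading includes biosensor baseline and any glycol formed without our construct. Subtracting it leaves 2,000 units for the variant and 1,000 for the parent. Provided the background adds linearly, which our standards let us check, that ratio is also the ratio of enzyme-dependent glycol.

Could fusing both ends have left MHETase inactive? That would have to be severe enough for the parent's signal to come mainly from FastPETase. But SUMO usually helps soluble expression, the flexible linker gives the domains room, and FastPETase hydrolyses MHET poorly. A parent reading well above empty vector therefore argues for working MHETase. Any partial penalty from the fusion is part of the baseline we are comparing against.

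What else could double the glycol? Matching culture density matches cell amount, but not the amount of active enzyme. Mutations can readily change soluble expression or stability twofold, so we cannot assign the gain to faster catalysis. HPLC on the cultures confirms the product without separating those causes.

We should quote a twofold improvement, or 100% more than the parent, from (3,000 − 1,000)/(2,000 − 1,000). We should call it an improvement in whole-cell MHET conversion by the fusion construct, measured as background-corrected glycol released at matched density over the stated incubation. Claiming higher specific activity or catalytic efficiency would require initial rates with known amounts of enzyme.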